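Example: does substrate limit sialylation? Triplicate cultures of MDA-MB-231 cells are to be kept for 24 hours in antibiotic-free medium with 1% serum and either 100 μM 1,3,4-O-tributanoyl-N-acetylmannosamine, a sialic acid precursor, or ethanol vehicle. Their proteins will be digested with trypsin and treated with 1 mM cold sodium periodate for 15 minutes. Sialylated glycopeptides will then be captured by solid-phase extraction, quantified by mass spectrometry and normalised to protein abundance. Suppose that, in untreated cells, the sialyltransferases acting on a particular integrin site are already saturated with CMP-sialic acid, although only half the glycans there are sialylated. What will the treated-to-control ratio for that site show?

Let's ask what makes the signal. Mild, cold periodate oxidises the sialic acid side chain, so we capture peptides carrying at least one sialic acid. After protein normalisation, we are measuring the sialylated fraction at that site. With half the glycans sialylated, it could rise as much as twofold. But saturated enzymes cannot work faster with more CMP-sialic acid, so something else limits this site, such as enzyme amount, acceptor availability or Golgi transit time.

Could released butyrate raise the signal by changing transcription? Complete hydrolysis gives about 0.3 mM across the medium, released gradually and partly metabolised. Strong histone deacetylase effects usually need around millimolar levels. Modest changes are possible, but a substantial shift in the relevant enzymes is unlikely, and normalisation handles changes in integrin abundance.

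Could the extra free sialic acid hide signal by consuming periodate? Its amount should be small relative to the oxidant, and routine peptide cleanup removes it. Increases at other sites would also confirm that feeding and capture worked.

We should therefore see a treated-to-control ratio close to 1. The site stays about half sialylated, because incomplete sialylation does not by itself imply a shortage of substrate.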